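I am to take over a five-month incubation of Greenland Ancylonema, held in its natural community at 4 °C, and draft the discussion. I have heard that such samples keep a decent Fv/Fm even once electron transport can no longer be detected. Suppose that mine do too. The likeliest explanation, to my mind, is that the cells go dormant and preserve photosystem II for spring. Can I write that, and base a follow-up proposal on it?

No, I can't present that as a finding or use it as a premise. The effect itself is solid: these algae come through five cold months with Fv/Fm around 0.5 and no measurable photosystem II transport. Its origin is unresolved. Largely idle cells might retain the photosystem, but a handful of working survivors could also supply the signal while their transport stays below detection. Dormancy adds a further claim, that the cells can resume activity.

First I need rapid light curves on my own samples. After at least 5 minutes of darkness, I'll run nine 20-second steps spanning 0 to 3,480 µmol photons m⁻² s⁻¹. From irradiance E, fluorescence F and pulse maximum Fm′, I get rETR = 0.5 × E × (Fm′ − F)/Fm′. Flat curves will get another try with denser cells and milder light, plus a filtered blank and an active control matched for raw fluorescence.

If they stay flat, I'll write that variable fluorescence persists without detectable transport. The proposal will pose dormancy as a question and begin with a recovery test under favourable conditions.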